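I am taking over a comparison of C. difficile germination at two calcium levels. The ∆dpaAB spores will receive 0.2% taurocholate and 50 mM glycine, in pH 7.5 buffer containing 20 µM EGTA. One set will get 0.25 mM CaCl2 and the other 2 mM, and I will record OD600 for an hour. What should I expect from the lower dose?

Lowering a component with a scavenger present could cut away more than intended. Deleting a polymerase loop can similarly take a DNA-contacting hinge residue with it, and the loop gets blamed. With these spores, chelation can remove both the calcium signal and a low-micromolar requirement, probably for a cofactor, so the signal seems essential.

That needs the trace supply to run out. EGTA binds calcium one to one, so even my lower dose leaves roughly 0.23 mM unchelated. That is far above the trace requirement, and enough to accelerate germination alongside glycine. I expect germination in both sets, perhaps slower at the lower dose. I will keep the buffer and read any difference as an ordinary response to calcium dose.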